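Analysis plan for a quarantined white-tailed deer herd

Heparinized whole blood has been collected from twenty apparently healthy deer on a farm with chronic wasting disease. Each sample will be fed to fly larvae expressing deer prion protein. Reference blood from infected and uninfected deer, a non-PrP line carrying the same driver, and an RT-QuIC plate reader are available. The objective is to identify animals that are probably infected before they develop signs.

The natural first choice of endpoint is seeding in fly heads. We will not classify deer on it, because it works for brain inocula yet stays negative with infected blood, even when the flies decline and die prematurely.

The primary endpoint will be the rate of climbing loss. Each sample and genotype will contribute three vials of 15 age-matched, mated females. At every session we will compute (N + top − bottom)/(2N) from the total and the zone counts after tapping. Regression on age will yield one slope per vial. Survival, recorded three times weekly and compared by log-rank test, will be supporting evidence.

Presumptive positivity will require significantly steeper decline than with matched uninfected blood in PrP flies, with no corresponding difference in non-PrP flies. Negative fly RT-QuIC will never reverse a call. Every batch will include buffer and infected reference blood. Control failure, conflicting phenotypes or harm to both genotypes will trigger repetition.

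As no validated cutoff exists, we will fix the slope margin and duration using known donors, then check them on a separate blinded panel. Early infections may give weak effects. Positives will require independent confirmation in donor material.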